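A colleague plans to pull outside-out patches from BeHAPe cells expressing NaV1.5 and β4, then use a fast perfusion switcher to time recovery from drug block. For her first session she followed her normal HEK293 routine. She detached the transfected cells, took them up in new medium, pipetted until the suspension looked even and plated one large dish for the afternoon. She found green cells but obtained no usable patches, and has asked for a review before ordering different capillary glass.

BeHAPe cells form membrane blebs in response to fresh medium and shear, and blebs can prevent gigaohm seals entirely. An excised patch begins with such a seal, and her routine supplied both triggers. She should examine the cell surfaces before blaming the glass.

The main repair is conditioned medium combined with gentle dispersal. She needs to hold a confluent culture in IMDM with 10% serum for an extra week, then pass its medium through a 0.22 µm filter and refrigerate it. On the eve of recording, she should release the transfected cells with Versene and use that medium for washing, resuspension and plating. One immediate pass through 10 µm nylon mesh replaces most of her pipetting.

Her single dish should become several sparse ones, because cells stay in good shape for only about 30 minutes in bath solution. Sealing, excision and perfusion should be planned around that limit.

This advice comes from one laboratory's whole-cell observations and reduces blebbing without abolishing it. A trial afternoon will show how many patches she can expect.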